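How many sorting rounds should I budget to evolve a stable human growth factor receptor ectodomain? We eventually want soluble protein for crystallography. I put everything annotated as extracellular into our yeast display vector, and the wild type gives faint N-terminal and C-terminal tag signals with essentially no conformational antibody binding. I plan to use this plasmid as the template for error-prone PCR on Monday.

Faint tags with absent binding can arise when an annotated ectodomain includes a short hydrophobic membrane-proximal stretch or the insert retains its signal peptide. The whole fusion is probably held inside the cell, so your sorts might merely select repairs to that segment. Before budgeting rounds, remove such segments outside the fold, sparing structural cysteines and epitopes. Compare both tags and antibody binding against the original in three independent inductions, since the evidence comes from one protein. If display recovers but binding remains poor, evolve the trimmed template.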